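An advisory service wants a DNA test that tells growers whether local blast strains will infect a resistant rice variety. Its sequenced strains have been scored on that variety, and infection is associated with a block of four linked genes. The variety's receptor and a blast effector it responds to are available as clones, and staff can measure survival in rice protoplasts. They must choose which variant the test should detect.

**Why not simply target the known effector?**

If every strain expresses the same version, it predicts nothing. The associated block may encode a suppressor.

**Which experiment should guide the choice?**

Express each candidate's alleles with receptor alone and, alongside, with receptor plus constant effector. The former detects recognition but misses suppression. In the latter, look for survival above the receptor-plus-effector reference from only the infecting strain's allele, without baseline changes.

**What should growers be told?**

A confirmed suppressor allele warns of infection despite the effector's presence. Validate predictions against scored strains, and report unfamiliar variants as untested.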